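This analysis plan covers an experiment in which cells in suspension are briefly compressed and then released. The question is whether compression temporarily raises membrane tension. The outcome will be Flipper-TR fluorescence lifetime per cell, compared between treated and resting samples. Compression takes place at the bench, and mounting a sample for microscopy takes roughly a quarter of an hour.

Ordinarily we would image live, but cells could recover during mounting. We will therefore stain them alive, compress them and immediately fix them in 4% paraformaldehyde for 15 minutes at room temperature. Promptness matters most, because cells fixed while stretched can retain their longer lifetime. We will report differences relative to identically fixed resting and recovered cells. As this approach has had little validation, cells fixed while swollen in half-strength saline must read above fixed isotonic cells. Failing that, we will treat a null result as uninterpretable and fix sooner.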